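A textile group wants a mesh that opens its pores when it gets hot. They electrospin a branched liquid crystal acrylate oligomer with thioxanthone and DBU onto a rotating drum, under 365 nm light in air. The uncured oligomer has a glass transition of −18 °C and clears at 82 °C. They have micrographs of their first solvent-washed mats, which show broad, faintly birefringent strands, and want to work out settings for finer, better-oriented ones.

These fibers land soft, so micrographs record only what survives until crosslinking. Roughly, the order or shape lost equals relaxation rate multiplied by time to gel. Cooling lowers the first factor but raises the second. Warming can shrink the product, probably through faster propagation, more mobile reactive ends and weaker oxygen inhibition. Therefore, start the drum surface near 50 °C, below the clearing point, and aim for rapid gelation. The evidence is limited and qualitative, so spin heated and unheated mats, wash both in dichloromethane, and compare shape by electron microscopy and alignment by polarized microscopy.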